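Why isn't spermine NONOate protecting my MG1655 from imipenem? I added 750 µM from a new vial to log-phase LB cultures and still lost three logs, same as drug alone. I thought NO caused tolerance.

Most likely it's the LB. NO seems to protect by lowering the proton motive force, and cells in rich broth may retain enough to be killed. Repeat the same dose on log-phase cells grown and treated in minimal medium with 0.4% glucose, alongside LB. Include about 50 µM CCCP, with and without imipenem, as a positive control. If only CCCP protects, NO probably depolarized too little, which you can check with DiSC3(5).

The NO may also run out too soon. Spermine NONOate's half-life is about 40 minutes at 37 °C, while oxygen and Hmp rapidly remove NO. Follow OD with donor alone, and count survivors 30, 60 and 120 minutes after adding imipenem. If protection fades as growth resumes, redose or use longer-lived DPTA NONOate. Add donor 15 minutes before the drug.

If growth never pauses, make fresh stock in cold 10 mM NaOH, buffer to pH 7.4, and try 1 to 2 mM with less aeration. If arrested cells still die, test ampicillin alongside, since imipenem kills slow-growing cells better than most beta-lactams.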